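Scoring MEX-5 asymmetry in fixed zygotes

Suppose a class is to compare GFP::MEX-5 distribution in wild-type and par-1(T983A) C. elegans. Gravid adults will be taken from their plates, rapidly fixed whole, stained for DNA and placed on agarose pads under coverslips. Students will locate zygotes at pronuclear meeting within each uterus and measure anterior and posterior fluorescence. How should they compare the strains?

A fixed embryo records the gradient it had built by the moment of fixation. Mounting becomes a concern when living par-1(T983A) zygotes develop under a coverslip, where they can give variable results, perhaps through squeezing or through early removal from the mother. These specimens, however, polarize in the uterus and are fixed there before touching a pad. Neither influence can reach their polarization, and no comparison of mounting times is needed. Mount as planned, divide background-subtracted anterior intensity by background-subtracted posterior intensity, and compare the strains at pronuclear meeting.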